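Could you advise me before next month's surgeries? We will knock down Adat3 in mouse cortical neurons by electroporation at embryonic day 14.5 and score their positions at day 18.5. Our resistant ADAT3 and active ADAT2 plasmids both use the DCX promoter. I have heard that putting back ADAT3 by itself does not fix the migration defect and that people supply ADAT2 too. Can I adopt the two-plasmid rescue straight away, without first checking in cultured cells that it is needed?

Yes. In these neurons, resistant ADAT3 alone leaves the on-target defect uncorrected, whereas ADAT3 with active ADAT2 restores positioning. A shortage of available ADAT2 is the likeliest reason, but you need no culture experiment to proceed. Start ADAT3 near 0.75 µg/µl and titrate it with ADAT2 present. Within the same series, include a non-targeting control, knockdown with empty vector or either subunit, and ADAT2 and the pair without knockdown. Keep your day 18.5 endpoint, and use both plasmids as your main rescue from the first surgery.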